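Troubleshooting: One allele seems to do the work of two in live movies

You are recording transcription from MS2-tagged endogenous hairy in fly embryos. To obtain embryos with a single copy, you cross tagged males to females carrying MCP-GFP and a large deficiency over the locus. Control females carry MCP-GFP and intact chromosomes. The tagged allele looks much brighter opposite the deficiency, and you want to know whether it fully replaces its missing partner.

Some of the brightness may come from the egg. A multigene deficiency in the mother can increase transcription of a zygotic gene, so a partial response looks like full replacement. Additional movies of the same cross cannot distinguish these explanations.

To resolve this, cross females carrying MCP-GFP and the tagged allele to deficiency males. Cross females of that same genotype to normal males for controls. Take your main estimate from this pair, and image the original direction with its controls in the same sessions.

Only one allele is visible, so double the control signal to represent two copies, assuming both alleles behave alike. For each direction, R is the mean one-copy signal divided by that doubled control mean, and the fraction replaced is 2R − 1. Resample whole embryos to put intervals on the ratios and their difference.

Close agreement means that direction matters little. Otherwise, show both and use the result with matched mothers. Few deficiencies have been examined this way, and the balancer may also play a part, so do not import a correction factor from another stock.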